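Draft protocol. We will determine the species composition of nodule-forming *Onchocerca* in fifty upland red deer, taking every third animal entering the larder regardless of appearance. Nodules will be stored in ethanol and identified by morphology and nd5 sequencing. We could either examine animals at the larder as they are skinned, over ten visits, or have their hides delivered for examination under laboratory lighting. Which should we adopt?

Comments. One might fear a bias toward visibly infected deer, but taking every third animal removes it. The options differ more seriously in that one leaves some tissue behind before anything is counted. If the things being compared are unevenly shared between what is kept and what is left, totals fall and proportions shift. Washing fat from a lipid extract with hexane does this, carrying off some ceramides while sparing phospholipids.

In red deer, skinning is similarly selective. Both nodule-forming species are called subcutaneous, yet *O. jakutensis* adheres to the hide and *O. flexuosa* lies mostly in the fascia of the back muscles. Delivered hides would exaggerate the dominance of the first, conceal mixed infections and perhaps miss the second entirely, however good the lighting. Choose the larder visits, and amend the draft as follows.

1. Arrive before trimming, and tag each hide to match its carcass.
2. Inspect the inner hide, especially the lower back and thighs.
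3. Inspect the carcass fascia from shoulder blades to sacrum, and the thighs.
4. Record each nodule's surface, and identify worms from both, since location alone is unreliable.
5. Score any unavailable carcass as unexamined, and never as negative for *O. flexuosa*.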